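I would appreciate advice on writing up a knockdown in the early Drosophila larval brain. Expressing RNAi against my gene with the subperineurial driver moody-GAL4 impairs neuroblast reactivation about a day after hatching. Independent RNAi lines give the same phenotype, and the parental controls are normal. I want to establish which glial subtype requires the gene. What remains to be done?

A quick conclusion would credit subperineurial glia with a phenotype that could arise in neuropil glia, or in both. At this age, moody-GAL4 labels most subperineurial glia and close to half of the brain's neuropil glia, the group comprising ensheathing glia and astrocytes. Your controls cannot expose this, because every knockdown uses the same driver. The proportions are not widely confirmed, so measure them in your stock.

1. Cross the driver to a nuclear reporter such as UAS-histone-RFP and co-stain for Repo. Intermingled glial membranes are much harder to count than nuclei.
2. Reproduce the knockdown's age, diet and temperature. Image entire hemispheres so that deep cells are included, and score the ventral nerve cord separately.
3. Classify every Repo-positive nucleus by position and morphology without consulting the reporter. Subperineurial glia lie at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil border.
4. Calculate each subtype's coverage as its labeled nuclei divided by all its nuclei. Calculate specificity as labeled subperineurial nuclei divided by all labeled nuclei. As a check, expect roughly 100 glia per hemisphere, with just under 20 cortex glia and about 35 neuropil glia.
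5. Name every substantially labeled population. If your counts match expectations, report a requirement in cells expressing moody-GAL4, including subperineurial glia and a subset of neuropil glia.
6. To narrow that claim, repeat the knockdown with drivers that separate the two populations, or block GAL4 in neuropil glia with GAL80. Verify these tools by the same counts. A phenotype that survives sparing the neuropil glia supports a subperineurial requirement.

Labeling makes neuropil glia candidates, but does not show that they cause the defect. If your gene encodes a secreted factor, rescue alone will not identify its source either, because cells that never normally make it may supply it successfully.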